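A compartment can receive a great deal and hold very little if its contents are continually carried off. Microglia, the brain's immune cells, illustrate this. Amyloid beta makes their mitochondria leak cytochrome c, but the protein probably moves on from the cytosol in shed vesicles. Cytosolic measurements can then make the leakier cell line look healthier.

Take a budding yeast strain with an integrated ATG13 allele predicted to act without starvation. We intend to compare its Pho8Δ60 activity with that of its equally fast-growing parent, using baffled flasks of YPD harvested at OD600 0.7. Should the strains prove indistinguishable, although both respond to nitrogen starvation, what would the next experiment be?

Once again, contents are being used to estimate deliveries, and any uncounted outflow lowers the estimate. The vacuole, where Pho8Δ60 is activated, matches the cytosol, and buds carry enzyme away as the vesicles would. Vesicles can be collected and assayed, but daughters are already in the sample, adding new protein. We must limit their production or risk dismissing a functional allele.

Rapid division probably explains why constitutive mutants can appear normal in YPD. Equal growth does not undo the masking, and nondividing starved controls cannot expose it. Repeat the comparison, preferably in synthetic medium, adding fresh hydroxyurea to 200 mM at OD600 0.3. Sample after four and eight hours. Induction should raise mutant activity per unit protein, while wild type remains level and Sch9 phosphorylation confirms that TORC1 is still on.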